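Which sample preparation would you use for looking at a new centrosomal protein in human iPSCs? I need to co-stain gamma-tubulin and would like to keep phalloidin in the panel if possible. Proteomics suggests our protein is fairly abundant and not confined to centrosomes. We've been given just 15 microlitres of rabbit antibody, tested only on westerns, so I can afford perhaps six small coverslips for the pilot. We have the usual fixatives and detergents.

I'd use a brief detergent extraction followed by PFA. An abundant cytoplasmic pool can hide a centrosomal signal, and extraction removes much of it while keeping phalloidin usable. Cold methanol is often best for gamma-tubulin but ruins phalloidin staining. Since the antibody is untested, I'd compare three preparations on two coverslips each.

For the first pair, extract with 0.1% Triton in PHEM buffer for 30 to 60 seconds at room temperature, then fix in 4% PFA for 10 minutes. Pipette gently, because iPSC colonies lift easily. Fix the second pair directly in PFA to show the whole distribution. Permeabilize both pairs afterwards in 0.2% Triton for 10 minutes. Put the third pair in methanol at minus 20°C for 5 to 10 minutes, and omit phalloidin.

Block in 3% BSA and try the rabbit antibody at 1:100 and 1:500 for each preparation, alongside mouse anti-gamma-tubulin, overnight at 4°C. Inverting coverslips onto 30 µl drops on Parafilm in a humid box uses just over 1 µl of antibody altogether. Put your protein in green and gamma-tubulin in far red so that bleed-through can't mimic colocalization, with phalloidin in between.

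Beforehand, rehearse the extraction on spare coverslips with just gamma-tubulin, phalloidin and both secondaries. This costs no precious antibody and doubles as your background control. Use small, flat colonies on your usual matrix, and take stacks at about 0.3 µm steps right to the top of the cells, as the centrosomes often sit apically.

Choose the condition with the best centrosome to cytoplasm contrast. If only methanol works, stain actin on a parallel coverslip. If nothing works, a tagged construct expressed at low level is the next step. Confirm any positive result by knockdown, because some rabbit sera stain centrosomes regardless of their intended target.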